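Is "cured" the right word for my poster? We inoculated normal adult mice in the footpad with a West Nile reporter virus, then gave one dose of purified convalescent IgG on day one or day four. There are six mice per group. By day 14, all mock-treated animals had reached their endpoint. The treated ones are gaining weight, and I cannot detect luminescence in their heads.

Write "alive without detectable brain signal on day 14." You would see exactly the same thing if the IgG had only bought time, which can happen in immunologically normal mice. Neurotropic viruses can flare two to three weeks after a lone dose, sometimes causing death more than two months after infection.

A stronger claim chiefly requires keeping these animals under observation for months. Passing week three is not enough. Extend your scans to the footpad and spine, where virus could linger, and watch for emerging brain signal. When follow-up ends, run quantitative RT-PCR on those tissues, since healthy animals can carry viral RNA that the camera misses.

To interpret any relapse, measure IgG half-life and calculate the remaining fraction, 0.5^(days since dosing/half-life). A treated group without adaptive immunity will show how long IgG holds the infection back without that help.

Keep your dosing days separate. Earlier treatment generally does better, with little evidence for the opposite, but six mice per group can leave even large differences uncertain. Experience varies across labs, so test these expectations in your West Nile model.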